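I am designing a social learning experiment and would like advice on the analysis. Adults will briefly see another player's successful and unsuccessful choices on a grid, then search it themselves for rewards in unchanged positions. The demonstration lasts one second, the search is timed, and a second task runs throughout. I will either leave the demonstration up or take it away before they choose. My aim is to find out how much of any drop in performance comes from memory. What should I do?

The most important step is to classify each participant before interpreting the drop. When the demonstration is taken away, about one adult in seven makes a habit of reproducing all of it, including the failures. Few do so when it stays up. This minority accounts for much of the added error, so the group mean looks as though everyone forgot a little, when an exact copy shows that no location was lost. Brief practice and clearer instructions won't get rid of the habit.

First, match timing and instructions across the hidden and visible conditions. Use every possible number of successes equally often, from none to all.

Second, score omitted successes and repeated failures separately. Expect more repeated failures under hiding, with omissions staying about as low.

Third, calculate a copying rate for each person. The denominator is the number of trials whose demonstration includes a failure, and the numerator is how many of those they reproduced in full. Anyone at 50% or above is a habitual copier. This design and cutoff do reveal the subgroup, though whether others would do better is untested.

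Fourth, compare the percentage of copiers in the hidden condition with that in the visible one. This detects the behaviour without explaining it. Removal could make the task feel like a test of recall, or people could resort to copying because they cannot retain both places and outcomes. For that reason, you must not exclude copiers and present the leftover gap as the memory cost. Their errors may belong to that cost.

Finally, let the counts decide the report. If copiers are rare in both conditions, use averages for each kind of error, without declaring the gap to be forgetting, since people who attempt a full copy inaccurately can be missed. If copiers are common in either, publish the overall result and their separate results side by side.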